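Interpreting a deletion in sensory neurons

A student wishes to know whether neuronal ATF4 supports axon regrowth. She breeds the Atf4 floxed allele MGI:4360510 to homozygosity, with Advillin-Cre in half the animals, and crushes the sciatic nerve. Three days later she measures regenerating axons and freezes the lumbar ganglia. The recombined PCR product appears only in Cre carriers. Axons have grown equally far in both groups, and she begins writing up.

To report that ATF4 is dispensable would be to mistake two deficient groups for a knockout and a control. The cassette in this allele disrupts the first splice donor, and it has been found to behave as a null regardless of Cre. Because that finding rests on one colony, the student should test her own, ideally before breeding any further cohorts.

She should sequence the insertion junctions and intercross Cre-free heterozygotes. Fewer than 25% homozygous weanlings, small eyes and low weight are warning signs. The essential test is a blot of injured ganglia from homozygotes and wild-type littermates, since uninjured tissue may be blank in either genotype. Phosphorylated c-Jun can confirm the injury response. With background subtracted and loading normalized, retained expression equals the homozygote signal divided by the wild-type signal.

Provided wild types give a clear band, a value near zero means the line is useful only as a whole-body knockout. Partial expression demands wild-type controls throughout. Her original comparison stands only if expression and phenotype are normal and Cre removes the protein.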